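Antithrombin binding is meant to tell cell biologists whether the sugar chain heparan sulfate carries a modification called 3-O-sulfate. But the protein recognises only certain arrangements of it. Deleting one enzyme can abolish binding while most of the modification remains.

Sugar analysts likewise detect terminal galactose by whether an enzyme clips it off. In zebrafish eggs, galactose attached to another galactose resists a standard enzyme and is scored as missing. Both tests answer a narrower question than the one asked.

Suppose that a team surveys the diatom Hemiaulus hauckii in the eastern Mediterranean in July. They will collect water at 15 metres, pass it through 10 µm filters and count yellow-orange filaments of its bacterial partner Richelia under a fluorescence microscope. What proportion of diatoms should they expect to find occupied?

Again one signature represents every form, so any that lack it will lower the total. Orange light serves as the probe, and an unseen filament would make an occupied diatom look vacant. The team should expect a minimum figure.

In North Pacific blooms near 30°N, this diatom's partner can fluoresce red and disappear on filters, even with almost every cell occupied. Mediterranean populations may differ, which only a check can settle. At the first station, compare filters with living cells gently crushed on glass. Admit red light, and count filaments by their distinctive end cell, the heterocyst. If the preparations agree, filters will do. Otherwise, multiply heterocysts per crushed diatom by diatoms per litre from filter counts.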